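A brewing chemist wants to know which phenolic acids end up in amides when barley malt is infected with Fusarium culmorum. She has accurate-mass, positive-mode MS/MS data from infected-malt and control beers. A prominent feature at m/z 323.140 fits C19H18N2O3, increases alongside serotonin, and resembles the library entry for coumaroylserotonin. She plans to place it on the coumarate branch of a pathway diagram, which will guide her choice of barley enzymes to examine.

The correct branch follows from how the signal forms.

A protonated amide can cleave into an acyl cation and a neutral amine. For singly charged ions, conservation of mass gives:

Neutral amine mass = precursor m/z − acyl m/z.

The precursor fixes only the sum. Transferring one oxygen, 15.995 Da, between the halves therefore yields several solutions:

- Caffeoyl gives 323.139 − 163.039 = 160.100, matching tryptamine.
- Coumaroyl gives 323.139 − 147.044 = 176.095, matching serotonin.
- Cinnamoyl gives 323.139 − 131.049 = 192.090, matching oxygenated serotonin or an isomer.

Such relatives can share fragments and rise with serotonin, so neither observation selects a solution. The measured acyl ion does.

She should read that ion from the beer spectrum, subtract, and then co-inject authentic coumaroylserotonin. In this kind of beer, she should be prepared for 131.050 and a separate peak. That outcome excludes coumaroylserotonin and places the feature among the cinnamoyl amides, changing her enzyme shortlist.

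Subtraction cannot locate oxygen within the amine, so that half stays putative. Support for this assignment is narrow, and other malts need their own check.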